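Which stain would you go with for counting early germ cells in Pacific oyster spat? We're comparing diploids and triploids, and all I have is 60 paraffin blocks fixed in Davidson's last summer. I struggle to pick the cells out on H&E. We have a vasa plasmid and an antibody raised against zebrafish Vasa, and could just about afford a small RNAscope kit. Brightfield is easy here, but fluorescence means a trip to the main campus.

I'd use chromogenic in situ hybridization with a DIG-labelled probe from your vasa plasmid, provided the insert is Pacific oyster vasa. It's cheap across 60 blocks, works on Davidson's-fixed tissue and reads in brightfield.

Sequence the insert, then make antisense and sense probes. Pilot on a few diploid blocks, including one with visible gonad. Start with 5 µm sections on charged slides, try proteinase K at 2, 5 and 10 µg/ml for 15 minutes at 37°C, and hybridize overnight at around 55°C in 50% formamide buffer. Develop with NBT/BCIP, counterstain lightly with nuclear fast red, and avoid xylene when mounting. Include a no-probe slide, since gut alkaline phosphatase can mislead you.

The main risk is RNA damage if the spat sat in this acidic fixative much beyond 48 hours. If signal is weak, or the plasmid is from another species, buy chromogenic RNAscope, which tolerates fragmented RNA better. Budget for an oyster positive control probe too. The zebrafish antibody comes last because cross-reactivity is uncertain, but try it with citrate retrieval if the RNA is lost.

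Count blind at matched anatomical levels, scoring positive cells with a visible nucleus per tissue area. Triploid nuclei are larger and appear in more sections, so measure nuclear diameters in each group and apply an Abercrombie correction.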